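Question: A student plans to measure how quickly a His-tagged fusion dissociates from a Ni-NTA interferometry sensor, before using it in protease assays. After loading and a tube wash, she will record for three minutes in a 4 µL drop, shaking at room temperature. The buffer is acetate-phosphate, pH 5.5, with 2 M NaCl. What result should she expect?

Model answer: She is measuring release into a tiny, unreplaced volume. Under such conditions products accumulate and can oppose the process being measured. Radical coating of graphite shows this pattern when very slow flow gives thinner films, probably because iodine builds up and quenches the radicals.

Here the product is detached protein, still tagged and able to bind again. Her off-rate will read too low, and she might wrongly declare the attachment stable in any vessel.

Specifically, she should expect a level trace once the transfer shift settles, probably because of rebinding. In a 250 µL tube, the same surface loses about 2.5% per minute, so she should use a tube to observe dissociation. For the protease assays, however, that loss would mimic cleavage and the drop becomes an advantage. She should wash for 60 seconds in a tube, obtain a level baseline during 30 seconds in a fresh drop, then replace it with 4 µL of protease.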